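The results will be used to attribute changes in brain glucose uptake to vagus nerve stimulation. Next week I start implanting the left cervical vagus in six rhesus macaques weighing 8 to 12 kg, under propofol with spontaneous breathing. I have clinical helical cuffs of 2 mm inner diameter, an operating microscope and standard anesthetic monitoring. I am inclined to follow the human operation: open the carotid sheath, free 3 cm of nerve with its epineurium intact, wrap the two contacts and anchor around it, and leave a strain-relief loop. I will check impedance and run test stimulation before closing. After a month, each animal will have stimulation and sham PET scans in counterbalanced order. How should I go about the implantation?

The cuff will stimulate whatever lies inside it, so attribution depends on what is freed from the carotid sheath. In humans, the cervical sympathetic trunk usually runs behind the sheath, apart from the vagus. In macaques, the two can run closely together and may share a connective tissue covering. Freeing an apparently single nerve with its epineurium intact could therefore put both inside the helix. Impedance would be normal, and test stimulation would still produce vagal responses.

That would matter for PET. Cervical sympathetic fibres supply the eye, cranial glands and cerebral vessels, so recruiting them could alter tracer delivery, sensory input and uptake in nearby tissue. Their higher threshold offers some protection, but it overlaps that of small vagal fibres. Because any such effect would appear only with the current on, neither sham scans nor counterbalancing would remove it.

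Cuff fit is less troubling. The vagus in animals this large should be reasonably close to 2 mm across, the helix is compliant, and a month of encapsulation will stabilize contact. A snug fit cannot, however, show that only one nerve is enclosed. Stimulation may also slow the heart or interrupt breathing, but brief trains are manageable with standard monitoring and airway support. Spontaneous breathing actually helps, since a respiratory change can demonstrate vagal engagement even when heart rate stays steady.

Inclusion of the sympathetic trunk is the risk that warrants changing the human operation. It is credible enough to look for in every animal, although its frequency is uncertain. Before wrapping, use the microscope to identify both nerves along the exposed length, gently separate them where they are joined while preserving the vagal fascicles and blood supply, and cuff the vagus alone. Then, during test stimulation at the intended PET settings, compare the pupils while watching capnography. A respiratory response supports vagal capture, whereas dilation confined to the left pupil calls for reinspection and repositioning before closure.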